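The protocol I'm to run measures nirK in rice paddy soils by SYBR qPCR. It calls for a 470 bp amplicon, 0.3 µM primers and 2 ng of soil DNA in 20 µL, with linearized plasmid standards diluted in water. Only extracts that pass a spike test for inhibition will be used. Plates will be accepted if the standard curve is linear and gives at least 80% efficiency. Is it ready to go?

Anyone would ask about humic inhibitors, but the spike test already screens for those.

I am less happy that the acceptance rule examines only the calibrators, which are made up quite differently from the samples. A calibration can be internally tidy and still not apply to material that responds at another rate.

My soil wells get 0.1 ng/µL of DNA, and the standards get orders of magnitude less. Should the standards be the slower ones, each soil threshold cycle will be translated into too many copies, and the plate will still pass.

For long SYBR amplicons this is a real risk, because very low total DNA can depress efficiency without spoiling the standard curve. So the protocol needs two amendments. First, I'll include pUC19 at 0.05 ng/µL final in the common master mix, after checking it for primer sites, and confirm that blanks stay negative and melt peaks don't change. Second, I'll require efficiencies fitted to individual wells to lie within 70–110% and to agree between standards and soils. A trial plate with and without carrier should show whether our mix responds.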